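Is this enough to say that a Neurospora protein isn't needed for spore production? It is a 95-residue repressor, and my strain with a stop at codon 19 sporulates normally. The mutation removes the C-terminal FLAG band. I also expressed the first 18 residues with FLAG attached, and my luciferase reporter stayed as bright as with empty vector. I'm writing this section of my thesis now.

**Best answer:** What stands out is the eight-residue FLAG tag on an 18-residue peptide. You lengthened it by nearly half, which could destroy its binding or localization. Your strain makes the bare peptide, which might repress perfectly well and would never appear on that blot. There is too little evidence to say how common this is, but you can check.

Build a version that makes no peptide, for example with a stop at codon 2 and any downstream in-frame starts removed. Measure it together with wild type, empty vector and your exact codon 19 allele without a tag, keeping the transcripts closely matched. Trying another tag is no substitute.

With normalized luminescence, work out (null − mutant)/(null − wild type). Roughly zero supports lost repression, and roughly one or more means it is retained.

Then count spores from a true null strain. Normal counts justify "dispensable under these conditions." If only the null has a defect, try rescuing it with the untagged fragment. Until then, your thesis can claim only that the truncation caused no detectable defect.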